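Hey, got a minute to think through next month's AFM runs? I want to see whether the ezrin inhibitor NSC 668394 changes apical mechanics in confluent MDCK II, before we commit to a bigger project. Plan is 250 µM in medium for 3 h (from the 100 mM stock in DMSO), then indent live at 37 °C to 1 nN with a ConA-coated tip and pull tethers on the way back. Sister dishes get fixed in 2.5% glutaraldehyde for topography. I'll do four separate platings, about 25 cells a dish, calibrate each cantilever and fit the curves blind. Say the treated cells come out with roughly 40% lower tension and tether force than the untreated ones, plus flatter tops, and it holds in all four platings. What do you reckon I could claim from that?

Let's follow a treated cell. At time zero it meets the drug plus a 400-fold dilution of DMSO, so 0.25%, or roughly 35 mM. DMSO crosses the membrane quickly, and the small osmotic nudge is over within minutes. Could it soften the cell by itself? Marked membrane and cortex effects generally need percent levels, so a 40% drop with flattening is very unlikely from this much. We should still put 0.25% in the controls, since it costs nothing.

Over the next three hours, ezrin phosphorylation should fall, loosening the links between apical membrane and actin. Easier tether pulling and altered apical shape fit that well. But 250 µM is a high dose, and our cell could also be experiencing other targets or general stress. That matters more than the solvent, mainly for naming the mechanism. We can check that the monolayer remains intact and excludes a viability dye.

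Then the cell waits on the stage while we probe its neighbours. If we have removed the drug, ezrin can be rephosphorylated, so we should keep it in the bath. Recovery would shrink our difference, though, and could hardly create it.

So we could claim that NSC 668394 at 250 µM for three hours lowers apical tension and tether force by about 40% and flattens the apical surface, as seen after fixation. That is consistent with weakened ezrin-mediated membrane attachment and justifies the bigger project, where phospho-ezrin measurements, a dose series and knockdown can establish whether ezrin is responsible.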